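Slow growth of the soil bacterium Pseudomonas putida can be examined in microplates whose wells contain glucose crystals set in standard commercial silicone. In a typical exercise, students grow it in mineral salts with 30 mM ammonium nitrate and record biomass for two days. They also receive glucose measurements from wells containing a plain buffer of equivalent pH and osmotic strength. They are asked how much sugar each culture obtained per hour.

Such readings arise as water enters the silicone osmotically, dissolves the crystals and lets glucose escape. The assay counts only sugar that arrives intact. Ammonia may react with the concentrated solution inside, although the products and their nutritional value have not been established.

Whatever the mechanism, ammonium lowers measured delivery by about half, and raising it beyond roughly 20 mM makes little further difference. Potassium nitrate has no such effect. A plain buffer therefore suggests about double the feed these cultures receive, however closely pH and osmolality agree.

To obtain the proper rate, incubate the full sterile medium in an identical plate at the growth temperature. Sacrifice three wells at each sampling time over both days, and multiply concentration by the remaining volume, found by weighing. Plot this mass against time, using values below about 13 mg. The slope is the hourly feed, and the intercept is the starting burst.

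Repeat the procedure whenever the medium or plate changes. One high-release silicone, for example, shows almost no dependence on ammonium, pH or osmolality, so standard-plate adjustments would misrepresent it.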